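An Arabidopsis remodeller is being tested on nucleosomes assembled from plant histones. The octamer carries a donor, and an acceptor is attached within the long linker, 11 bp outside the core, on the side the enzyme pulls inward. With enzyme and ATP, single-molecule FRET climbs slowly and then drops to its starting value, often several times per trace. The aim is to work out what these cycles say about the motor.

The acceptor has to enter the tightly wrapped core. Since E = 1/[1 + (r/R₀)⁶] reports dye separation r, whatever its cause, three processes can give this trace:

- The motor advances and naturally reverses.
- The motor advances, the dye obstructs it, and the DNA slips back.
- Binding alone shifts the DNA, which can give about half the rise and equally frequent resets.

Obstruction predicts poorer sliding when the dye is present. So run matched entry-labelled, exit-labelled and unlabelled reactions on a native gel, comparing product positions and f = product intensity / total nucleosome intensity. If only the entry label lowers f, the resets may be failed attempts and cannot establish bidirectionality.

Binding predicts cycles without hydrolysis. So record nucleosomes alone, with enzyme, with enzyme plus non-hydrolysable analogue, and with enzyme plus ATP. Credit hydrolysis only with peak heights and reset frequencies exceeding the controls.

It follows that reversal remains reasonable if sliding is normal and resets require ATP. Evidence for obstruction is narrow and laboratories differ, so test both predictions on these plant nucleosomes.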